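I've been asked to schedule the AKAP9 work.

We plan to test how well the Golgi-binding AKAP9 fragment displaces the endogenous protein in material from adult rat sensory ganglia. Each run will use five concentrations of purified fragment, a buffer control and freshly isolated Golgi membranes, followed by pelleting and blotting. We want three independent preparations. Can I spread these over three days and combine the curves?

A displacing fragment at rising doses makes me wonder about injury being read as inhibition. Deleting an inhibitory receptor subunit in mouse hypothalamus can eventually kill the neurons, probably by overexcitation, so a lesion gets credited to signalling.

That error needs living cells whose decline changes the readout. Cultured sensory neurons expressing this fragment provide them: beyond short readouts at 24–36 hours, falling viability inflates axon failure, which is why long films use marked CRISPR knockout.

My tubes contain only membranes and protein, so there is no viability to lose. I'll keep the fragment and run one preparation daily with all five concentrations. I'll normalise pelleted AKAP9 to GM130, express it relative to that day's buffer control, and combine the three curves as independent replicates.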